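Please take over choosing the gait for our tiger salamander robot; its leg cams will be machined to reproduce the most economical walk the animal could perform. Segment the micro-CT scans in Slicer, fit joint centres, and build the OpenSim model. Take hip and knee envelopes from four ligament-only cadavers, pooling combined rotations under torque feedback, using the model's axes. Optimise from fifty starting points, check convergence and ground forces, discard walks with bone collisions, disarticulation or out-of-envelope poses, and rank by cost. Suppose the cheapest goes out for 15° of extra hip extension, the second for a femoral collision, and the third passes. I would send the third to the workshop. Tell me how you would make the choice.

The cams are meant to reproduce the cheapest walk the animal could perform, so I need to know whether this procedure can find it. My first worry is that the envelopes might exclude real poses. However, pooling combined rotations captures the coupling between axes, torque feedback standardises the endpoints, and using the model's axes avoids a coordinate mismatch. That makes the measurements consistent, but does it make them an upper bound on a living hip? Removing muscle generally frees a joint, yet the recorded boundary is only where the rig stopped pushing. A small, cartilaginous hip must be loaded cautiously, and it may rotate further under body weight and muscle force. All four cadavers would share that shortfall. Four is also a small sample: even without bias, a fifth animal has a one in five chance of exceeding them all in extension. If individuals differ by tens of degrees, 15° could be ordinary walking, and we would machine a costlier gait for no reason. The femoral collision is different, because bones cannot pass through each other, so the second walk stays out.

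I would hold the machining and keep the cheapest walk as a candidate. I would compare it with hip poses from live tiger salamanders over whole strides, ideally by biplanar X-ray in the model's axes. If living hips reach that extension, I would send the cheapest, and if they fall well short, the third.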